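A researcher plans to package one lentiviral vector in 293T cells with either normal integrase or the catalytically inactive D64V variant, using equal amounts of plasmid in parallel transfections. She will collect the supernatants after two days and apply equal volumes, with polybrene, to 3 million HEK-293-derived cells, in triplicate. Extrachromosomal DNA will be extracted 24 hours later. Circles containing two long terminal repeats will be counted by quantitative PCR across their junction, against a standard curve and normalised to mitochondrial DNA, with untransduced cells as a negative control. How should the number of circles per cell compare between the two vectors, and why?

Let's ask what this assay relies on. Junction PCR was developed for retrovirus-infected cells, and it needs reverse transcription, nuclear entry and host end joining. We have all three here. D64V disables integrase catalysis while largely sparing particle assembly and reverse transcription, and HEK-293 cells join DNA ends competently. Parallel transfections should therefore deliver similar doses, and ordinary yield differences are unlikely to cancel a severalfold effect.

What differs from a natural infection is that our supernatant carries plasmid. But the plasmid's two long terminal repeats are separated, so it lacks the junction we amplify and should contribute little or nothing.

We also need our reference to survive extraction. Mitochondrial DNA is a small circle recovered in the extrachromosomal fraction, and its abundance should be similar in both groups after just 24 hours.

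So we expect more circles per cell with D64V, roughly three- to tenfold, with untransduced cells at background. Normal integrase diverts much of the linear nuclear DNA into chromosomes, although some still circularises. With D64V that route is blocked, leaving more linear DNA for non-homologous end joining to close into circles with two long terminal repeats.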